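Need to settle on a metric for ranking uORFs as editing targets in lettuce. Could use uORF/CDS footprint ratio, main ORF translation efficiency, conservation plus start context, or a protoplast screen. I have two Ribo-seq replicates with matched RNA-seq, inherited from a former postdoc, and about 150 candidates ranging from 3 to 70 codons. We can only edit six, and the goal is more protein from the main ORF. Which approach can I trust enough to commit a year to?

Trust the protoplast screen, since it alone tests whether removing the uORF increases protein output. Footprint ratios are noisy for short uORFs, and low translation efficiency doesn't identify the cause.

1. Check the inherited data for periodicity and replicate agreement, then shortlist 20 to 30 translated uORFs in useful genes, favoring conservation, strong AUG context or CDS overlap. Check read lengths too, since excluding 21 to 25 nt footprints, which can cluster near starts, may undercount short uORFs. This varies between labs and may be slight, but don't reject them on ratio alone.
2. Compare each full native leader with its start codon mutant by dual luciferase in lettuce protoplasts, using three independent preparations.
3. Retest the best ten with the alleles you expect from editing, because indels can leave repression intact.
4. Edit the six with the largest reproducible gains, ideally twofold or more, and confirm protein levels in plants.

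If protoplasts prove difficult, use leaf agroinfiltration. Before cloning, verify each leader in your cultivar by 5′ RACE, since alternative transcription starts can skip the uORF.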